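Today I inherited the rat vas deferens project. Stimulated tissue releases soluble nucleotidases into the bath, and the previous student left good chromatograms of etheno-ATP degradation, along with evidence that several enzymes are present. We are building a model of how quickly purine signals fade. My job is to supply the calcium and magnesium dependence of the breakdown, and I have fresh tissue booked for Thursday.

I could assign the whole cascade one calcium factor from textbook NTPDase behavior, but even its direction might be wrong. In the mixture released by bladder lamina propria, chelating calcium with magnesium present can accelerate ATP hydrolysis and block ADP hydrolysis. The evidence is narrow and other labs' results vary, so I must test our tissue. Above all, ADP needs its own reaction.

1. I will stimulate and collect in normal buffer, then remove the tissue. Changing ions earlier could change which enzymes are released.
2. I will reduce about 3 ml to 80 µl on a 10 kDa filter, wash twice with the assigned buffer, and restore to 200 µl. Controls get identical spins, since handling may lower activity.
3. My five conditions will be 1.8 mM Ca²⁺ with 1.2 mM Mg²⁺, calcium only, magnesium with 5 mM EGTA, EGTA without either ion, and EGTA with 5 mM EDTA as the negative control.
4. For every condition, I will start one reaction with 2 µM etheno-ATP and another with 2 µM etheno-ADP, at 37°C, alongside enzyme-free substrate.
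5. I will withdraw aliquots every two minutes until minute ten, then at 20, 40 and 60 minutes, into cold pH 4 buffer.
6. After fluorescence HPLC, I will calculate 100 × amount of each species / total etheno-purines and compare complete curves with matched controls.

If ADP accumulates, ATP loss will tell me about its production, and the ADP-only reaction about its removal. Normal AMP formation from ATP will not reassure me, because ENPPs can skip ADP entirely. Should AMP arise from ATP but not ADP, I will test an ENPP inhibitor.

EGTA also binds trace metals, so I will try calcium add-back and calcium omission without chelator before crediting calcium. The model will get separate ion dependences for the two steps, although these assays will not identify the enzymes responsible.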